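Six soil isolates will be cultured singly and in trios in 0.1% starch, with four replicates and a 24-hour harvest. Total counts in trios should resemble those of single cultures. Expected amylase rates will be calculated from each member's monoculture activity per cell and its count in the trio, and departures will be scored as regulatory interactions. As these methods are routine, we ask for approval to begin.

If total counts stay similar, members will generally be scarcer than when their productivity was measured. Discounting output in step with numbers fails wherever output has plateaued, because the smaller population still makes nearly as much.

Amylase can plateau in such isolates. Three equally abundant, saturated members would give about three times your expectation, and ordinary competition would be scored as positive regulation.

I would add a calibration before starting. Grow each of the six alone to final densities covering its trio and solo counts, at the same starch concentration and harvest time, and test a saturating curve against proportionality. Verify that supernatant rates add. Then score departures from the summed curves evaluated at trio counts, allowing for fitting and counting errors. Tabulate the plain monoculture sum too, since it suffices whenever all three members remain saturated.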